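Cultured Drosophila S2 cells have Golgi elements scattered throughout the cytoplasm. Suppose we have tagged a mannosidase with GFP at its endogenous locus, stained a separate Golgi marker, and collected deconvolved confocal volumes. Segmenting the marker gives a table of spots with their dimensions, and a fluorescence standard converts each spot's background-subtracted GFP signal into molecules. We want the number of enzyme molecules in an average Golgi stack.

Consider how a spot forms. Insect Golgi stacks can sit in pairs, which the microscope blurs into single objects.

Let each stack hold m molecules, and let a fraction f of N spots be pairs. The number of stacks is then

S = N(1 − f) + 2Nf = N(1 + f).

The total content is mS, so the mean per spot is m(1 + f). If half the spots are pairs, that mean is 1.5 times the quantity we want.

Recovering m therefore requires S. Because a pair is about twice as long as one stack, a spot of length L contains n = max(1, round(L/l)) stacks, where l is the single-stack length. Summing over the same spots in each cell gives

m = Σ molecules / Σ n.

For nocodazole-treated endothelial cells, l is about 0.6 μm and f appears to be near one half. Findings vary between laboratories, and neither value can be assumed for flies. Measure l and confirm pairing by electron microscopy, then report your own f.

Finally, we assumed equal content per stack. Check that pairs are about twice as bright as singles, and report the classes separately if they are not.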